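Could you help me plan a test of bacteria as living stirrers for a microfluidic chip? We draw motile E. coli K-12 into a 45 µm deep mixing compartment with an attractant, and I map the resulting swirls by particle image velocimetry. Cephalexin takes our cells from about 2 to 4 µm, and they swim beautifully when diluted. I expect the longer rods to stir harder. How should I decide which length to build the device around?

Find out first whether the drug makes your cells sticky. Cephalexin elongation can strongly increase autoaggregation through Antigen 43, the adhesin encoded by flu. Cells in a clump move together, so your velocimetry could score them as good stirrers, although the size and direction of that error are not established. Diluted cells rarely meet, so their swimming cannot reassure you.

1. Hold treated and untreated cells at the highest density the chip will reach, for a full operating period. Look for clumps or faster settling.
2. If Antigen 43 causes clumping, use a Δflu strain for both lengths. If everything stays dispersed, keep your strain.
3. Verify that the untreated mutant swirls and follows attractant like its parent, and that the elongated mutant swims normally without clumping. Persistent clumps may involve another adhesin.
4. Film both lengths at matched volume fractions from about 0.0005 to 0.1, in several compartment depths. Measure density in the filmed region, and check the attractant profile with dye.
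5. From the Fourier-transformed velocities, compute E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the image area. The high-density peak q* gives the swirl size, π/q*. Subtract the dilute E(q*) to obtain the collective amplitude.
6. Measure swimming speed v₀ at every density. If you use differential dynamic microscopy, read long cells from the low-q plateau.
7. To assess recruitment, divide drift by the motile fraction and v₀². Scale by each length's dilute value, and plot against amplitude to see how much guidance you lose as swirling grows.

Do not commit to long cells yet. Once dispersed, they may well swirl less at your depth, and about equally in very shallow compartments. Swirl size should mainly follow depth. The evidence for these trends is narrow, and amplitude measures flow organization, so confirm actual mixing with a tracer in your chip.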